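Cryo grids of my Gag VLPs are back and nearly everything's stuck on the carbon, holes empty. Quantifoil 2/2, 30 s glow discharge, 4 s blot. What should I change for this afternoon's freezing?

I'd switch to multiple sample applications first. VLPs bind readily to glow-discharged carbon, which depletes a dilute sample before much reaches the holes. Apply 3 µL, wait 30 to 60 seconds, wick most of it off from the edge without letting the grid dry, and repeat for two or three applications in total before the final blot and plunge. The early rounds saturate the carbon, leaving later particles in suspension.

If you have enough material, also concentrate it three- to fivefold. A 100 kDa centrifugal filter is quick, though you may lose some to the membrane. Pelleting and gently resuspending in a small volume also works. Remove any sucrose or iodixanol, since both hurt contrast.

Before freezing, look at the ice on the last grids. Gag VLPs are roughly 100 to 150 nm across and get pushed out of thin ice. If the holes have very thin centers with particles crowded at the rims, or no ice at all, make shorter blotting your first change. Try 2 to 3 seconds with a gentler blot force at 95 to 100% humidity. Blotting only from the back, if your plunger allows it, also helps retain large particles.

The best fallback is a holey grid with a continuous 2 nm carbon film, which puts their liking for carbon to use. Glow discharge gently for about 10 seconds and let the sample adsorb for a minute. The added background is usually acceptable for morphology and tomography. Lacey carbon is also worth trying, as VLPs often settle in the ice beside the strands.

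For this afternoon, I'd freeze four pairs: one application with a 2.5 second blot, three applications with a 2.5 second blot, three applications with your 4 second blot, and continuous carbon if you have it. Keep the glow discharge at 30 seconds for the Quantifoils so the comparison stays clean. When screening, check the thicker squares too, because that is often where the VLPs are.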